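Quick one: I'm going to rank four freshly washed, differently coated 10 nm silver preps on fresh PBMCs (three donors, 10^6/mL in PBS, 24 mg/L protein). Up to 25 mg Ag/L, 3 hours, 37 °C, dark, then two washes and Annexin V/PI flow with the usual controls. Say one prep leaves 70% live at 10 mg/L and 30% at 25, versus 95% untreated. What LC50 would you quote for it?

Your two doses bracket the midpoint, so this is a short interpolation. Relative to the 95% untreated value, survival is about 74% at 10 mg/L and 32% at 25 mg/L. Interpolating on log dose puts 50% at about 17 mg/L, and linear interpolation gives about 18.

One thing the treated wells contain besides particles is dissolved silver. Fresh washing removes what accumulated in storage, three hours allows limited further dissolution, and the chloride in PBS holds free Ag+ very low, although soluble chloride complexes remain. Some contribution is possible with so little protein present. However, silver released during exposure is part of how a prep kills, so it changes the mechanistic explanation without invalidating an LC50 expressed as total silver added. You would need a particle-free filtrate control only to claim that the particles themselves are responsible.

The error that may not cancel against untreated cells is loss during the two washes, because treated tubes have more fragile dead cells to lose. Losing a fifth of the dead cells would mean a true LC50 of roughly 15 mg/L, and it would take losing about half to bring it to roughly 12. After only three hours, most dying cells should still pellet and be counted, provided your scatter gate includes them, so I would expect a small shift.

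The coatings may also aggregate and settle differently in PBS, altering the dose that reaches cells. That is part of each prep's behaviour in this medium, and limits how far the ranking transfers to serum-containing conditions.

I would quote an LC50 of about 17 mg Ag/L, as nominal total silver, for three hours in PBS with 24 mg/L protein at 10^6 PBMCs/mL. Use each donor's full dose series for the final fitted value and its range.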